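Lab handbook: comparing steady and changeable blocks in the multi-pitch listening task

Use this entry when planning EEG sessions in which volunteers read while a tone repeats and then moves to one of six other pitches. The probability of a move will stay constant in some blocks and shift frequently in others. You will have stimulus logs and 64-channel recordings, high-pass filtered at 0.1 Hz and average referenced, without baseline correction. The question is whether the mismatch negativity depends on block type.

1. Commit to two labelling schemes before viewing the responses. In passive two-tone EEG with this preprocessing, the usual requirement of five repetitions produces a robust mismatch negativity but sometimes fails to show, after correction over all sensors and times, that it is greater in stable phases. Requiring just two, with matched standards, shows it. That benefit is established for one paradigm in healthy young men, and our multi-pitch sequence lies outside it, so here we check one scheme against the other.

2. From the log, record how many identical tones come directly before each tone. Both schemes depend on this history.

3. Build the inclusive set. Any pitch change with a history of two or more is a deviant, and any repeat with a history of two or more is an eligible standard. Longer runs stay in. You gain trials at the cost of a less specific definition of deviance.

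4. Subsample the eligible standards separately at each history length until they are as numerous as the deviants. Each deviant following four identical tones, for instance, earns one standard following four. This gives both averages the same mix of run lengths and is an integral part of the scheme.

5. Build the conventional set. Its deviants follow at least five identical tones, and its standards are the sixth tones of runs. This is your point of comparison.

6. Use the same filter, reference, baseline setting and artefact criteria for both sets. Otherwise you could not attribute a discrepancy to labelling.

7. For each set, subtract standards from deviants within each block type, then subtract the changeable-block result from the steady-block result. Attach a confidence interval. Examine this interaction directly, because a clear overall response does not validate a null block effect.

8. Compare the two estimates and their intervals, and report both whichever way they fall.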